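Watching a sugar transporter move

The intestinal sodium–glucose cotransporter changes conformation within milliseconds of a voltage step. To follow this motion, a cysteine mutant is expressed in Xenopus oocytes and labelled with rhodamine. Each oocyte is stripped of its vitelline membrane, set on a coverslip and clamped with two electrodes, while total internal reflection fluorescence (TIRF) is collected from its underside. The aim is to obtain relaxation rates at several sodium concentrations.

Support the membrane on a hydrated, conductive polymer cushion thinner than the roughly 100 nm evanescent field. Otherwise it seals against the glass and charges slowly, whatever the electrodes report. Albumin reduces sticking but adds only a few nanometres. High-molecular-weight polyethylenimine (PEI), although positively charged, keeps a saline path open. Cover clean glass for 30 minutes with PEI (molecular weight about 750,000) at about 8.6 mg/mL in saline, rinse extensively and keep it wet. Submillisecond clamping is unproven, so verify with the voltage dye di-8-ANEPPS that the underside charges several times faster than the transporter moves.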